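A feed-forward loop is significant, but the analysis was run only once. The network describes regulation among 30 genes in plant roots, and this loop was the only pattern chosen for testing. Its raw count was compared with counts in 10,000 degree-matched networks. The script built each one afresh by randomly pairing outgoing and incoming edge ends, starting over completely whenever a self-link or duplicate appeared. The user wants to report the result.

The usual approach is to trust one large run, which can mislead when edge switching derives each network from the last. Those correlated samples can exaggerate significance and call for separately seeded reruns. Here, every network was built from scratch and invalid ones were rejected whole, so the draws are independent and uniform. Raw counts were tested, so no shifting denominator is involved either.

Use the existing run. Report the fold enrichment and p = (b + 1)/10,001, where b is the number of random networks with at least the observed number of loops.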